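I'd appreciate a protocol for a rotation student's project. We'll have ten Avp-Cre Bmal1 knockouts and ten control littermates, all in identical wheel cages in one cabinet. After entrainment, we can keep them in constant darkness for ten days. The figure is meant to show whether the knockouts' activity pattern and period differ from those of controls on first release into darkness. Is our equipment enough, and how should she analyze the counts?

Your wheels are enough. I would advise differently if you were asking whether the rhythm lasts. In one line of these knockouts, most animals' wheel rhythms fade beyond detection after about 10 to 20 days without light, though a weak rhythm appears to continue in home-cage movement. That contrast could come from the assay or from cohorts and scoring. Experience differs between labs, so a claim about persistence would mean checking your own mice for at least four weeks, with and without wheels.

Your figure concerns the first days after release. The early impairment, split activity with a long period, shows on either assay against controls recorded the same way. Have her proceed as follows.

1. Balance age and sex between genotypes, mix their shelf positions, and test the counters.
2. Entrain everyone for two weeks on the same cycle of 12 hours light and 12 hours dark. Check that all mice run enough to analyze.
3. Release them into darkness together and record the ten days.
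4. Double-plot every actogram using the same settings, with genotypes concealed.
5. Estimate each period by periodogram over the same days, and compare it with the drift on the actogram. Split activity can make onsets ambiguous, so she shouldn't rely on onsets alone. She should list any animal whose period cannot be estimated.
6. Measure the length of the active phase and note whether it divides into separate bouts, using criteria fixed beforehand.
7. Compare genotypes with the mouse as the unit, showing individual values and confidence intervals for the differences.
8. State in the legend that the data describe wheel running during the first ten days of darkness.

That will answer the question you've set her, so go ahead and reserve the cabinet.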